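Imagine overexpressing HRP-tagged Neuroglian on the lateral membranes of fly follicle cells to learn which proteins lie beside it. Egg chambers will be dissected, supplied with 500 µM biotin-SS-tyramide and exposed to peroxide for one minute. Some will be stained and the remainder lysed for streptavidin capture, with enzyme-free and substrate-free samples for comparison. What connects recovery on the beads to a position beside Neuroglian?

HRP converts tyramide into short-lived radicals that attach to proteins, and beads collect the tagged proteins wherever they were. Recovery thus implies nearness only when tagging is concentrated around the bait.

In follicle cells at 500 µM for a minute, it is concentrated in the basement membrane, even with a lateral bait. Omitting enzyme or substrate abolishes local and distant tagging alike, so blank controls cannot separate them.

Substrate concentration and reaction time both govern how much label is deposited. Perhaps excess radicals exhaust nearby sites and drift to the matrix, or perhaps a trace of misplaced HRP acts there. That question remains open, but restricting the reaction does shift the balance to the bait.

Hence, give the dissected chambers 10 µM substrate for 30 minutes, followed by 1 mM hydrogen peroxide for one minute. Quenching 500 µM at 15 seconds is another route, demonstrated for an apical bait. Co-stain Neuroglian and biotin, image the entire depth without saturation, and retitrate for any new bait or preparation. Lyse the batches whose biotin lies mainly at Neuroglian.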